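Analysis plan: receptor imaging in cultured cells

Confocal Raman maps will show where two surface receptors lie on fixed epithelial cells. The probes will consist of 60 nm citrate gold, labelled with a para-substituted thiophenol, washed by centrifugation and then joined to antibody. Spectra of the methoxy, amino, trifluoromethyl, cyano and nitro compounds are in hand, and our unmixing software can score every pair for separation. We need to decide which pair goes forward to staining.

Only reporters with strongly positive Hammett σp will enter spectral scoring: nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). These electron-withdrawing groups help gold retain its negative charge when thiol replaces citrate. Unrestricted scoring could select methoxy or amino, which are polar but donate electrons and would aggregate the probes before staining. We will adopt the highest-ranked separable pair, expected to be nitro and cyano. Since the ranking cannot guarantee stability, washed probes must remain red and match the absorbance of similarly washed uncoated gold near 539 nm.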